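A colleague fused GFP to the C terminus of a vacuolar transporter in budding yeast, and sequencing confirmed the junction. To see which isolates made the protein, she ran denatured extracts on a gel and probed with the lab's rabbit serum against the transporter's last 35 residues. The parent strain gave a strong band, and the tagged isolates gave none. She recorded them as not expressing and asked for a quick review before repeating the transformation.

Probe those extracts, beside the parent, with an antibody against a distant region or against GFP, and look for a band about 27 kDa above the native position. Her blank lanes say nothing about expression, because this serum has never been shown to detect the fusion. Even a polyclonal against a whole tail may depend on the free terminal carboxyl group. Tagging removes that group while keeping every residue, and denaturation cannot restore it. How often this happens is unknown, but if the second antibody finds the fusion, she should keep her isolates.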